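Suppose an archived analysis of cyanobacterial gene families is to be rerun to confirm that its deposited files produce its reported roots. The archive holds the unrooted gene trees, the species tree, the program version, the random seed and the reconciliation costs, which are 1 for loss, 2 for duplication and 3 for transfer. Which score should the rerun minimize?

Each archived root came from minimizing S = losses + 2 × duplications + 3 × transfers. Were the aim accurate new roots, 5 would replace 3, since that improves rooting in simulated prokaryotic families. Here the aim is reproduction. Substituting 5 adds two points per transfer to each history, which can change the winner and makes it a different analysis. A mismatch would then say nothing about the archive. It follows that the rerun must minimize S itself. Keep 1/2/3, use the recorded version and seed, and compare the roots family by family.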